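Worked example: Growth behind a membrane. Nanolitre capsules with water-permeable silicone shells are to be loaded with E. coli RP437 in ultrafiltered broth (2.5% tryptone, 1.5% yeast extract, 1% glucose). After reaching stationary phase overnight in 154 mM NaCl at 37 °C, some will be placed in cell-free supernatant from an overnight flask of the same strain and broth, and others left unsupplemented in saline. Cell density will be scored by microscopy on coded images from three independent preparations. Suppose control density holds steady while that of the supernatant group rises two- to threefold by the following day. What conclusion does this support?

What I see under the microscope is cells per volume, so the density could rise through more cells or through less water. Since the shell passes water, I first wonder whether the supernatant simply shrinks the capsules.

Capsules equilibrated in 154 mM NaCl sit at about 290 mOsm. To concentrate their contents two- to threefold, the new bath would need roughly 600 to 900 mOsm of solutes that cannot cross silicone. My rough estimate for this broth is 150 mOsm from tryptone, 100 from yeast extract and 55 from glucose, which is close to the saline. Fermentation splits glucose into more molecules, but it adds perhaps 100 mOsm at most, and some of those products cross the shell and exert no lasting pull. I might get a density change of a few tens of percent, well short of the one observed. Without growth, I would also see diameters fall by about 20 to 30%, or shells buckle, which is easy to check in the same images.

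Could the cells just be finishing their growth? The saline controls are the same age and hold steady, so elapsed time does not explain it.

I also need to think about what can reach the cells. Silicone largely excludes salts, sugars and peptides, but passes small uncharged molecules such as ethanol, acetic acid, ammonia and indole. A response could therefore reflect a usable metabolite or a change in internal pH as readily as a dedicated signal.

I would conclude that the supernatant causes real additional growth of the encapsulated stationary-phase cells, most likely through small molecules exchanged across the shell. Osmotic concentration is too small to account for it. The experiment does not identify the factor or establish quorum sensing, and a fresh-broth bath would be my next comparison to learn whether the activity is made by the bacteria.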